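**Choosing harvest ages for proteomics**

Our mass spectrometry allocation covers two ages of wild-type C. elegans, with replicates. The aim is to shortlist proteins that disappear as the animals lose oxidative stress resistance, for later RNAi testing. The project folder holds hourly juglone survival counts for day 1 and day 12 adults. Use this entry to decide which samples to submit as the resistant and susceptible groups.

Ordinarily day 1 would be labeled resistant and day 12 susceptible, which could turn the shortlist backwards. On juglone, day 1 can be the weakest age, with resistance topping out near day 3.

1. **Complete the survival series before harvesting.** Run days 1, 3, 5, 8 and 12 together on fresh plates, with at least three biological replicates of twenty each. Not every lab finds an early rise, so verify it here.
2. **Submit the peak age and a clearly weaker, later age.** Only such a pair brackets the loss you want to explain. Hold the submission until the checks below are done.
3. **Confirm the order with chronic paraquat and heat.** A juglone-only difference is a poor basis for seeking general defenses. It might involve uptake, though this is untested.
4. **Match harvest and assay conditions.** Use identical hours since the final molt and 25 µM FUdR from adulthood. Check early juglone and heat rankings without FUdR to detect drug effects.
5. **Assign labels by repeatable survival.** Strong stress-gene induction does not guarantee resistance.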